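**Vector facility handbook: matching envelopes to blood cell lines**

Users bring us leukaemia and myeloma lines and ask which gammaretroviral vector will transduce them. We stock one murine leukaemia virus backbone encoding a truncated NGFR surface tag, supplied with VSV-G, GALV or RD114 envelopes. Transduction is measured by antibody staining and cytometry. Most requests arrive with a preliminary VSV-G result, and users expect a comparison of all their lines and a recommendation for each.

1. **Run all envelopes whatever the preliminary result says.** Cells that exclude VSV-G particles may take up GALV or RD114 particles efficiently. Because our set is small, include a second broad control with a different receptor, such as the amphotropic envelope.
2. **Plate equal numbers of dividing cells, including our fixed susceptible reference line.** This backbone requires cell division, and the reference confirms that each stock is active.
3. **Give each line replicate wells of envelope-free particles at the same dose.** Background staining varies, so these wells determine that line's detection limit.
4. **Restain negatives a few days later, and dilute saturating doses in tenfold steps.** Expression can lag, while saturation conceals differences.
5. **Accept a line once any envelope gives repeatable staining above its limit.** This is the decision that matters most. All the vectors rely on the same machinery after entry, so one success shows that the machinery works. Failure with another active stock, VSV-G included, then implicates entry. When there is only one success, confirm it by receptor knockdown or antibody blockade.
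6. **Record uniformly negative lines as unresolved.** Each unrelated envelope that fails makes a later block more believable, but only a separate entry assay can locate it.
7. **Calculate a titre for each pairing.** For tagged fraction p, use m = −ln(1 − p), which allows for multiple hits per cell. Then use T = (m − m_background)/v for stock volume v.
8. **Report log10(T_line/T_reference) for each stock, and never divide by VSV-G.** A fivefold shortfall in VSV-G entry would make the other vectors appear five times better. Give undetected pairings as upper bounds, since weak entry may escape detection.

The score is a working convention, and the rationale is extrapolated from a small body of VSV evidence. Ask users to try the recommended vector at small scale first.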